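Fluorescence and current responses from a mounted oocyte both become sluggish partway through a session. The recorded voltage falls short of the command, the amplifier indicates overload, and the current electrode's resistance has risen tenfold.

The current electrode has almost certainly clogged, usually with yolk or membrane. At ten times the resistance, the amplifier runs out of output voltage, so the membrane charges slowly and misses the command. Both current and fluorescence then follow that faulty step.

Switch off the clamp, withdraw the electrode and measure its resistance in the bath. If it stays high, fit a fresh one of about 0.5 to 1 MΩ, filled with filtered 3 M KCl and free of bubbles. A buzz may clear it, but often only briefly. If resistance falls on withdrawal, the tip was probably covered or slipping out, so reinsert it shallowly.

If a fresh electrode also reads high, check that the silver wire reaches the KCl, rechloride it, and inspect the holder, bath ground and agar bridges. Turning up the gain won't help a saturated amplifier.

Resume at low gain, retune and repeat an early test step. Change the oocyte if it has become leaky. Discard sweeps from the point where the voltage step began to slow, which may precede the overload warning.

If clogging recurs, use a slightly broader or bevelled tip, or plug the tip with 1% agarose in 3 M KCl. Keep filled spares ready so that a swap doesn't cost you a labelled cell.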